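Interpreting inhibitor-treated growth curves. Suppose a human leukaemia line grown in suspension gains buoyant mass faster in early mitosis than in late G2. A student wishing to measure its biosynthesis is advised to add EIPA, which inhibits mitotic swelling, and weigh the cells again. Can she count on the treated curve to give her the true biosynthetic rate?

No. In ATCC L1210 cells, EIPA removes the extra mass gain while prophase translation stays high, so the treated curve could understate biosynthesis. In her line, it serves to test whether swelling contributes. She should weigh cells with and without 10 µM EIPA, verify suppressed swelling and preserved G2 growth, and measure prophase translation in both conditions, reporting it separately. If the rise persists, biosynthesis is more plausible. If both readouts fall, the cause is unresolved. If only the rise disappears, she should report it as EIPA-sensitive and probably swelling-related.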